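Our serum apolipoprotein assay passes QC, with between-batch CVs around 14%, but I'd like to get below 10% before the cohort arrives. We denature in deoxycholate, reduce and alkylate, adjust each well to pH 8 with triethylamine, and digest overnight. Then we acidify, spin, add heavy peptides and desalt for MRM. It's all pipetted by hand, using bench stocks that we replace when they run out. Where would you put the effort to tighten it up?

I'd start by adding the heavy peptides earlier. At present they miss digestion and the deoxycholate precipitation, where hydrophobic peptides can be lost unevenly. Add them with the trypsin so they track degradation and pellet losses. They won't correct incomplete digestion, so also put a pooled serum calibrator in triplicate on every plate and normalise to it, judging performance with separate QCs. That often does the most for between-batch CV.

Next, replace the well-by-well pH adjustment with 50 to 100 mM Tris or ammonium bicarbonate at pH 8 to 8.5. This removes a variable step. It also avoids triethylamine's trace acetaldehyde, which can form peptide adducts (+26 Da) that your MRM wouldn't see, though that loss is probably small here.

Reserve single lots of trypsin and standards for the cohort, freeze single-use aliquots and make iodoacetamide fresh. Fix the digestion time and temperature, and predilute serum so you never pipette less than about 10 µL.

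Your existing QC data can show where to concentrate. If within-batch CV is already near 5%, prioritise calibration and stocks, looking for jumps when bottles changed. If it's above 10%, focus on pipetting and precipitation, and reinject one digest to exclude the instrument. Then test five replicates on each of five days. For any peptide still above 10%, run a digestion time course and switch to one that plateaus early.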